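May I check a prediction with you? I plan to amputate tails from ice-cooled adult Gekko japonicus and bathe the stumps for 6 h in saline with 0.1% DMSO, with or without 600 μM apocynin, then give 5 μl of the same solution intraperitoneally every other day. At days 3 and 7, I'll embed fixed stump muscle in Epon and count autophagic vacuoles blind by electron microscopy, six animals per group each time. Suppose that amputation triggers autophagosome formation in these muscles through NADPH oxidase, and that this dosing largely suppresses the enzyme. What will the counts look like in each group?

Let's put the chain on the board: amputation activates NADPH oxidase, its reactive oxygen species promote autophagosome formation, and we count the resulting vacuoles. We are assuming that apocynin largely suppresses the enzyme, so the question is whether anything else could fill the muscle with vacuoles and hide the difference.

DMSO is one candidate, since it can disturb membranes and induce autophagy at high concentrations. To mislead us, it would need to produce vacuoles on a scale comparable to amputation itself. We are using only 0.1%, well below the percent-level concentrations usually associated with such effects, and each 5 μl injection delivers just 5 nl of DMSO to a whole animal. Both groups also receive the same amount. Any contribution should be small and shared, and cooling and bathing are likewise matched.

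We should also remember that a micrograph shows the balance between formation and clearance. If apocynin slowed lysosomal clearance as much as it slowed formation, counts could stay level. That would require a large second action which we have no particular reason to expect. Likewise, injury may produce some vacuoles independently of the oxidase, but under our premise these would leave a residual count without erasing the difference.

We should therefore expect vehicle-treated stumps to contain readily identifiable autophagic vacuoles, including double-membraned autophagosomes and later forms holding degraded cytoplasm or mitochondria. Apocynin-treated stumps should contain clearly fewer per unit of muscle area at both day 3 and day 7, though probably more than zero. The premise doesn't fix the absolute numbers or which day is higher, and the gap will narrow if the injury response is subsiding by day 7.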